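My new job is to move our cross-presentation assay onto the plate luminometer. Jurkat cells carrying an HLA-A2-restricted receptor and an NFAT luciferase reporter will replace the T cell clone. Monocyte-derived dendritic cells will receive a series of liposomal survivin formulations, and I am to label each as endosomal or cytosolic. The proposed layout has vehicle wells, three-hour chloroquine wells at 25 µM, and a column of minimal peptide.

Light output still depends on peptide displayed by HLA-A2, so changing instruments removes no ambiguity. If chloroquine lowers HLA-A2, as it can at this exposure, I might label every formulation endosomal. The peptide column could glow normally simply because it is saturated.

I therefore want a sister plate for flow cytometry, treated identically. For each donor and condition, I will compute HLA-A2 signal minus background with drug, over the same quantity with vehicle. Where that falls, I can only write "drug-sensitive". The evidence for this loss is slim, but the sister plate will tell me whether it happens here. I will also dilute the peptide to match the liposomes' brightness.

For actual labels, I need drugs that preserve HLA-A2 and viability. My candidates are 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor. I should read early, since reversible inhibition fades while luciferase accumulates, and verify cytosolic calls through TAP blockade.

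Finally, each formulation needs two labels, one alone and one with simultaneous LPS at 100 ng/ml. TLR4 activation could make the same cargo proteasome-dependent.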